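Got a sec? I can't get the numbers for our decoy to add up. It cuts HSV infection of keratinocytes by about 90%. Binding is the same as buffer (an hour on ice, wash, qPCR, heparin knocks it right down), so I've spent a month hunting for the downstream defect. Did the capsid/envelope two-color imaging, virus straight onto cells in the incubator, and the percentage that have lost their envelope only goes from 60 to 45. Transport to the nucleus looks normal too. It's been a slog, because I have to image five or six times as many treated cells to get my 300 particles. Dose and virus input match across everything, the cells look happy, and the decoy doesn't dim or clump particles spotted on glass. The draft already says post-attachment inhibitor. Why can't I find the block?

I think you've already found it: needing five or six times as many cells to reach 300 particles means each treated cell carries only 17 to 20% as much virus. Multiply that by the envelope-loss effect (45/60, or 0.75) and you get 13 to 15% of control, close to your 90% inhibition. Scoring percentages of the remaining particles hid the main effect.

Your binding assay was on ice, while the imaging was at 37°C. Most likely the decoy prevents attachment when warm, or lets virus bind and then fall off. Less likely, particles are internalized and quickly destroyed. The heparin control shows that the assay detects cold attachment, largely to heparan sulfate, but says nothing about retention after warming.

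First, replot your existing images as particles per cell, including empty cells, for each independent experiment. Then run your qPCR in two arms, with buffer and heparin controls and the same washes. Add virus directly at 37°C in one, harvesting at 5, 15, 30 and 60 minutes. In the other, bind on ice, wash, warm with decoy still present, and collect both cells and medium at those times.

Fewer genomes from the earliest warm time point, with prebound virus staying put, means impaired attachment. Genomes moving into the medium mean release. Loss from cells and medium combined suggests degradation, so see whether about 100 nM bafilomycin restores particle counts. Use counts for that, since bafilomycin can itself inhibit HSV entry into keratinocytes. If genomes stay normal while spots vanish, check for loss of the capsid signal with a VP5 stain.

It's also worth adding decoy only after cold binding and reading infection. Strong inhibition there would show that it can act on attached virus.

Take "post-attachment inhibitor" out of the draft for now. Once the recount confirms it, you can say that the decoy reduces cell-associated virus about fivefold at 37°C without affecting binding on ice.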